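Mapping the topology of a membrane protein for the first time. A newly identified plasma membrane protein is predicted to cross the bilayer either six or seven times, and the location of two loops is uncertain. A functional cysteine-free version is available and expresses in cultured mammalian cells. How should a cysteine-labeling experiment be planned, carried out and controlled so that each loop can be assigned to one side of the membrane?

Put single cysteines into each uncertain loop and compare labeling by a membrane-impermeant reagent in intact and permeabilized cells. Choose two or three polar, nonconserved positions per loop, away from the predicted helices, and confirm that each tagged mutant functions and reaches the surface. Include both termini, which lie on the same side with six crossings and opposite sides with seven.

About 48 hours after transfection, wash the cells and apply fresh 0.5 mM maleimide-PEG-biotin in PBS at pH 7.2 for 30 minutes on ice. Treat parallel wells after permeabilizing with about 0.005 to 0.02% digitonin. Quench with 10 mM cysteine before lysis, immunoprecipitate, and blot with streptavidin and an antibody to the tag.

Labeling in intact cells indicates an external loop, especially if pretreatment with 1 mM MTSET blocks it. Labeling only after permeabilization suggests a cytoplasmic loop. Compare the mature band, because immature internal protein can mislead. No labeling in either condition is uninformative, so try a neighboring position.

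Run the cysteine-free protein as background, plus known external and internal cysteines if available. Check that a cytosolic protein labels only after permeabilization, since leaky cells are the main source of false assignments.

If a loop stays ambiguous, insert an HA epitope and stain with and without permeabilization, or test an engineered glycosylation site.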